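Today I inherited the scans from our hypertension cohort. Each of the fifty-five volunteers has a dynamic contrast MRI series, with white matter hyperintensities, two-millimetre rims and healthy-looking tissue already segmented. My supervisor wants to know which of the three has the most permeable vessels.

Patlak slopes blend permeability with vessel surface, so I also need the intercept, plasma volume (vp). I'll model slope by region with repeated measures, once with vp as a covariate and once without, and report vp and both sets of contrasts with confidence intervals. Published directions for lesion and rim vp vary, so I'll look at ours. An excess that persists hints at greater permeability. One that disappears can't exclude it, because lesions may have fewer, wider vessels, whose plasma volume overstates their surface.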